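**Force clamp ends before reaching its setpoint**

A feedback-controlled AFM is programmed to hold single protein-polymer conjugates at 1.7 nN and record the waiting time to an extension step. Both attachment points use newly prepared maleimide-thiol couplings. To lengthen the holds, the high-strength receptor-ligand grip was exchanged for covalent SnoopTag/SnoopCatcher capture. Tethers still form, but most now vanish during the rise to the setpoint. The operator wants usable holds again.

Suspect the anchors before retuning the feedback. A grip that lets go allows the same anchors to be loaded repeatedly, and tension encourages their succinimide rings to hydrolyze into a stronger form. Irreversible capture sends each tether toward the setpoint with its rings still closed. The attainable force can therefore fall even though the grip is now covalent.

The simplest fix is to restore the strong reversible pair. Otherwise, try a preliminary hold below the rupture force, mild alkaline hydrolysis after coupling, or a different anchor chemistry. Address both ends, since either can break. These alternatives need validation, and alkali may damage the protein.

Support for this diagnosis is indirect, so check it with constant-speed pulls on the same conjugate, with and without pre-hydrolysis. Select single tethers by their unfolding fingerprint and compare median and upper-percentile rupture forces at equal loading rates. Improvement points to closed rings. If nothing changes, look for incomplete hydrolysis or a different weak bond. Tethers lost during the rise tell you nothing about waiting times at 1.7 nN.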